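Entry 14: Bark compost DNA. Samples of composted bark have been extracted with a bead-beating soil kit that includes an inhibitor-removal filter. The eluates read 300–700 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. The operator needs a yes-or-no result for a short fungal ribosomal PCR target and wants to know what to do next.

Run a trial PCR before discarding anything. Dilute each eluate by its reading divided by 20, and use 2 µL per 25 µL reaction, alongside positive and no-template controls. Keep extracts giving the expected band when the no-template lane is blank.

Purity cutoffs mislead because ultraviolet-absorbing compounds need not inhibit polymerase once filtered and diluted. The reading probably overstates DNA, but short, multicopy targets need little. Evidence for compost is thin, so let your gel decide. For failures, try more and less template, and spike with amplifiable DNA to check for inhibition.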